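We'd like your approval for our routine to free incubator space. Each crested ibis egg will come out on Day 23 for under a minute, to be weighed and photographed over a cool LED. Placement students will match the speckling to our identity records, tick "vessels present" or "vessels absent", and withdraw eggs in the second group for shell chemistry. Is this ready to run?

Temperature stress is unlikely with a cool lamp and less than a minute's handling. I'm more concerned that an irreversible decision rests on failing to see something. Such a failure is informative only if the thing would reliably show when all is well.

Here it wouldn't. Shell markings and image quality probably hide thin vessels, and in ibis the visible vessels regress from about Day 21 anyway. Your students could send healthy embryos for analysis some five days before hatching.

Please replace the tick boxes first. The best-supported sign in these photographs is the edge of the air cell, which stays crisp in life and blurs after death. Photograph both ends and provide age-matched examples. Ask students to find the bright space at the blunt end, marking a sharp, smooth border ALIVE, a blurred border or vague cavity NOT ALIVE, and a poor image UNREADABLE. Print "Missing vessels do not indicate death" on the sheet.

Beginners will still make mistakes, so withdraw nothing until an experienced colleague has candled it again for arrested growth, a shifting shadow, and fluid entering the air-cell area on gentle tilting.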